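Can replicates agree and still mislead? Researchers who remove the cofactors CBP and p300 to test an introduced protein's grip on chromosomes can inadvertently make cells produce more of that protein. The excess possibly masks a looser grip in every replicate. Repetition cannot help when the treatment alters an ingredient of the measurement.

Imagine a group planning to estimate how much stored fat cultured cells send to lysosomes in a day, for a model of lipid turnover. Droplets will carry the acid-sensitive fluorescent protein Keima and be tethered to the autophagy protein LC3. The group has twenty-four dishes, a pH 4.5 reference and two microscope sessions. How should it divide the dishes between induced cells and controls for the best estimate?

Before counting replicates, notice that the treated cells must themselves convert the event into a signal. If treatment changes that conversion, more dishes merely tighten the error bars around a wrong value. Acidity is the hidden variable here, as protein supply was on the chromosomes, although the error runs the other way. Lipid-laden lysosomes probably acidify poorly and may discharge their contents, so the model would be given too little traffic.

Forced delivery can thus be undercounted most in the induced dishes, however good the pH 4.5 reference looks. The shortfall has no established size, so some dishes must go towards measuring it. Split each condition between imaging and export assays. In both sessions, identify droplets enclosed by the lysosomal membrane marker LAMP1 and measure the share that Keima detects, separately for each condition. In the remaining dishes, measure surface LAMP1 without permeabilising, and triglyceride in cells and serum-free medium after about six hours. If export rises, enter the images in the model as current residence, since they understate the day's delivery.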